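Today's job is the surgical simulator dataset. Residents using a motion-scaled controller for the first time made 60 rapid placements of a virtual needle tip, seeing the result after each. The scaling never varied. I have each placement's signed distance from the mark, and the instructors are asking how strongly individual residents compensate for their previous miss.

The opening placements will mostly show residents learning the scaling, and those big one-sided errors would lower a rate fitted to all 60. I want each resident's settled stretch. Starting with the last ten errors, I will grow a window backward one trial at a time to the beginning, and keep the one whose robust mean has the narrowest 95% confidence interval. Once a plot shows it is flat and near zero, I will robustly regress error change on current error there, with an intercept, and take the negative slope as my index.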